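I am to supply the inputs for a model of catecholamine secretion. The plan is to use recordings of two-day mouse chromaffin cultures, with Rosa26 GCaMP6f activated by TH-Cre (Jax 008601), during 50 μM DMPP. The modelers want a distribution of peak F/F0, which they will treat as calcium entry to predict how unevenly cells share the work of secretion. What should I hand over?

Their prediction rests on the spread of my ratios, so I need to know what contributes to it. This driver labels only some chromaffin cells, and the barely fluorescent ones peak seven- to eightfold lower in F/F0 than bright ones, with much the same timing. A pooled distribution would give the model a class of poor secretors that the recordings cannot justify.

I can't just scale those cells up, either. Scarce indicator might let autofluorescence flatten their ratios, but they might really have less calcium.

I'll sort by resting brightness at matched settings and tabulate counts, amplitudes and kinetics for high and low basal fluorescence. Then I'll ask for a dish with both kinds to receive DMPP, followed by ionomycin and high calcium, and subtract the signal of reporter-negative cells throughout. If dim cells have a much lower maximum but reach a similar fraction of it, that favors weak expression.

For now, I'll send the bright group, identified as a subset. For the population distribution, I'll request Sox10-Cre cultures, which label completely and respond strongly throughout.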